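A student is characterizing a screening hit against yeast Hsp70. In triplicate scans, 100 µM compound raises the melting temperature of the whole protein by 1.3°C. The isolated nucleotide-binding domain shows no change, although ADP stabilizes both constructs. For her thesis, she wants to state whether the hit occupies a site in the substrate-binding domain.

1. Which control matters most? She should run 100 µM CHAPS on both constructs, with matched buffer and DMSO, and subtract vehicle values. Detergent sticking weakly to hydrophobic surfaces can mimic her pattern.

2. Could she borrow a published detergent shift? No. Results are mixed, and detergents can raise or lower melting temperatures, so she must measure direction and size herself.

3. What would justify naming the domain? She needs independent, saturable binding with plausible stoichiometry, for example by surface plasmon resonance, in agreement with her construct comparison.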